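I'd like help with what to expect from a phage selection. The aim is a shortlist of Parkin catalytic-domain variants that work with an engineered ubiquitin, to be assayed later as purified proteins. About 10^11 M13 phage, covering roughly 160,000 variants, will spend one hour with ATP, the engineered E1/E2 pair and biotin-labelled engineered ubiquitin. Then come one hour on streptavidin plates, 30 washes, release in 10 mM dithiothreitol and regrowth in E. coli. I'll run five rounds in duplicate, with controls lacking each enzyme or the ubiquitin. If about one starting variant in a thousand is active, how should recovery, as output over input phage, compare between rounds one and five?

Let's start with 10^8 active phage, about 600,000 copies each of 160 variants. If, roughly, 1–10% display Parkin and we recover 1–10% of those, we get 10^4–10^6 against perhaps 10^4–10^5 background phage.

Could we lose that signal? Thioesters hydrolyse, and ubiquitin passed to lysines resists dithiothreitol. Our ubiquitin-free control suffers neither loss, so these don't cancel. But ATP and the enzymes keep reloading Parkin during the reaction, and we only need some thioester to survive capture. To stall enrichment, active recovery must fall to background, roughly one in a million. That takes a further hundredfold to ten-thousandfold loss, which is unlikely, although we may underrepresent the fastest-discharging variants.

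What else differs? Only the complete reaction contains ubiquitin-loaded E2, which could tether inactive binders to the plate. However, E2 binding is usually weak and should rarely survive 30 washes. Our purified-protein assays will expose any exceptions.

So we expect round-one recovery of roughly 10^-7 to 10^-5, possibly barely above the controls. By round five, active variants should dominate, with recovery roughly tens to hundreds of times higher and probably levelling off. With the same pool as input, controls should stay near background. We then shortlist sequences enriched in both duplicates.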